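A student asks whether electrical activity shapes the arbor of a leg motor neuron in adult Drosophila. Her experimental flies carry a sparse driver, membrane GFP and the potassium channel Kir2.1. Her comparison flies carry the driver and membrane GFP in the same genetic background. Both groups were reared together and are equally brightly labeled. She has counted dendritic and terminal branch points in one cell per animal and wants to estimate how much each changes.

The ordinary comparison of two groups answers her question. For dendrites, subtract the mean count in the comparison flies from the mean in the Kir2.1 flies, and report the difference with a confidence interval. Do the same for terminals, keeping the regions apart because opposite changes could cancel.

More care is needed when a neuron is blocked with tetanus toxin and the sole reference is the inactivated version, IMPTNT-V. Limited evidence suggests that this construct slightly alters branching, perhaps through leftover activity. Subtracting it can then remove part of the effect being sought, so the experimenter needs reporter-only flies and all three pairwise comparisons.

Here, however, the comparison flies carry just the driver and GFP. They already provide the reporter-only baseline, and no inactivated toxin is present to displace it. There is no such shift to measure or correct.

She should therefore proceed as planned. An interval excluding zero supports an effect of Kir2.1 expression on that region, while a narrow interval around zero argues against any substantial change.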